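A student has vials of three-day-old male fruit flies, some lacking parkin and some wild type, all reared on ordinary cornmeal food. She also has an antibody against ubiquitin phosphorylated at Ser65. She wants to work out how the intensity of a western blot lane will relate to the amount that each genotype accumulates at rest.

Let healthy mitochondria carry H units of the mark and damaged ones D. With recoveries h and d, a preparation contains hH + dD. The mutant's excess is mostly D, so a small d erases the contrast.

Swollen, broken mitochondria probably fractionate abnormally, making d small in crude mitochondrial pellets, though its value is unmeasured. Dissolving membranes first makes recovery independent of how organelles sediment.

She should therefore bead-beat whole flies in cold RIPA with protease and phosphatase inhibitors, clear afterwards, and normalise the blot to total protein.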